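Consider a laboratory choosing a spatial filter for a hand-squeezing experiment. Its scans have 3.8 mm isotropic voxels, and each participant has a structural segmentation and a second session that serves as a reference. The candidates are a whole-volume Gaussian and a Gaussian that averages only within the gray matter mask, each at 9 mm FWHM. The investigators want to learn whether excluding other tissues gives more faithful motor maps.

These voxels are thicker than most cortex, so the masked kernel averages far fewer of them despite its equal width. It may therefore score better merely by smoothing less. Filter repeated unit-variance white noise through each participant's pipelines and calculate N = 1/output variance per gray matter voxel. Narrow the unmasked Gaussian until the median N values agree, checking this approximate match against real residual variance. Score both alongside unsmoothed data. Credit masking only for an advantage at matched N. If neither beats no smoothing, the winner only degraded agreement less.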